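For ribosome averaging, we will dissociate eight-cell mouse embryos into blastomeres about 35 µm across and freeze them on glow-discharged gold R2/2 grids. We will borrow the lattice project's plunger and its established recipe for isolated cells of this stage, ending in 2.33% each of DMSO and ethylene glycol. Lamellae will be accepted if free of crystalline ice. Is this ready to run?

An inherited dose with a pass-or-fail check invites a question, since such a check catches shortage and overlooks surplus. That is how the 7.5% whole-embryo recipe can cost contrast in single blastomeres without anyone noticing.

For that to happen, though, there must be cryoprotectant to spare. Your recipe comes from the same cells on the same instrument, and already sits near their limit: 2.33% of each vitrifies them reliably, and 1.75% does not. Changing the protein of interest changes nothing about freezing, so run it as drafted.

1. Incubate in KSOM with 1.75% of each agent for 3 minutes.
2. Transfer to 2.33% of each for 3 minutes.
3. Apply well-spaced cells in 2–3 µL.
4. Blot for about 6 seconds and plunge into ethane.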